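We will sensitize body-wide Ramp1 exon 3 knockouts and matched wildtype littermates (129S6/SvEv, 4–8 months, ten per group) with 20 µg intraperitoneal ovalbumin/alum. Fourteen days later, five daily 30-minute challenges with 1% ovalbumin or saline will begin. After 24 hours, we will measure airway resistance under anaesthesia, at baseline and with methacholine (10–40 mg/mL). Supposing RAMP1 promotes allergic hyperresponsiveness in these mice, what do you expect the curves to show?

A misleading result would require the deletion to alter measured resistance independently of allergy. Losing RAMP1 impairs CGRP-mediated vasodilation, so hypertension or cardiac enlargement is a candidate. To distort these curves, however, it would have to cause pulmonary congestion or substantially change methacholine handling. Raised systemic pressure alone is unlikely to do either, and congestion would tend to increase reactivity, opposing the predicted effect. Baseline readings and saline-challenged knockouts should also expose any sizeable disturbance.

Less visible to those controls is weaker sensitization, since RAMP1 is also absent from immune cells. That is plausible, but it would still be a way in which RAMP1 promotes allergic hyperresponsiveness. It limits conclusions about where the protein acts without changing the prediction.

The curves should therefore begin at similar baseline resistances, with both saline groups rising modestly and nearly together as methacholine increases. Ovalbumin-challenged wildtypes should rise most steeply. Ovalbumin-challenged knockouts should show a flatter curve, probably between those wildtypes and the saline groups, with the clearest separation at about 20–40 mg/mL. A smaller ovalbumin-induced increase over saline in knockouts than in wildtypes would support the proposed role for RAMP1.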